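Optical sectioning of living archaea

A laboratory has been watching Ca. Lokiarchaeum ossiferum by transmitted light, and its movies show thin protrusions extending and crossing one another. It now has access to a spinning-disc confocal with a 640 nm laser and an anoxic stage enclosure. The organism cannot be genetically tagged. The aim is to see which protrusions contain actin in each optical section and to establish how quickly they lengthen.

A stain's brightness in this archaeon cannot be predicted from its merits in eukaryotes. FastAct_X and SiR-actin, natural choices for a confocal facility, barely label it, while their relative, the original SPY650-FastAct, reveals cell bodies and moving protrusions. Probe choice therefore comes before any adjustment of the optics.

Add original FastAct at 1:1,000 to a late exponential or stationary culture in which the target exceeds a million cells per millilitre and 20% of the population. Seal it anaerobically in an uncoated glass chamber and wait at least three hours. Acquire every 10–30 seconds near 22 °C under anoxic gas, using the lowest laser power that reveals protrusions. Bacterial partners and unstained cells should stay dark.

These sections locate actin, but the stain roughly halves protrusion growth speed. Obtain native rates from unstained cells of the same culture, filmed by differential interference contrast. Align frames on the cell body, draw kymographs, and divide length change by time. The size of the slowdown rests on little evidence, so calculate your own stained-to-unstained speed ratio.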